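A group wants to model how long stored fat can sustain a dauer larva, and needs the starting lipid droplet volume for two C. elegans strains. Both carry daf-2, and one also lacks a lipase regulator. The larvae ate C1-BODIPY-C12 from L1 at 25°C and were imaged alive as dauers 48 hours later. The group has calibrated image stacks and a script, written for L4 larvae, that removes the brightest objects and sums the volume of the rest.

Running the script unchanged would discard real droplets, underestimate the starting store and carry that error into every predicted survival time. It could even reverse the ranking of the strains if the fatter one lost more objects to the filter.

To see why, start with how the image forms. Ingested dye reaches both lipid droplets and gut granules, which are lysosome-related organelles. Approximately,

image = droplet signal + granule signal + background.

Nothing in this sum fixes which term is brightest. In late non-dauer larvae, granules outshine droplets, which justifies the filter. In newly formed daf-2 dauers, the bright objects are predominantly droplets. Fat stockpiling before dauer may explain the change, but that mechanism is untested.

Since brightness cannot identify a term, remove one genetically. A glo-4 mutant lacks gut granules, leaving

mutant image = droplet signal + background.

The procedure follows from comparing these expressions.

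1. Cross glo-4 into each strain. Feed dye from L1 at 25°C and image alongside the parent strains at dauer day 0, with identical settings. Match timing closely, because droplet size changes after peaking at around 32 hours.
2. If the bright pattern persists, granules contribute little, so delete the brightness filter. If it vanishes, the objects were probably granules, so measure droplets by fixed staining.
3. Seek positive evidence by checking that fixed BODIPY or Oil Red O reproduces the live pattern and any size difference between strains.
4. Segment the validated droplets, including the brightest. For roughly spherical droplets of diameter d, calculate V = Σ(πd³/6) per animal and use this in the model.

Do not turn the two image expressions into a percentage correction. The mutant comparison is qualitative and supports only the claim that most structures are droplets. Evidence for the assignment is limited, so repeat the check if the model later needs older dauers.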